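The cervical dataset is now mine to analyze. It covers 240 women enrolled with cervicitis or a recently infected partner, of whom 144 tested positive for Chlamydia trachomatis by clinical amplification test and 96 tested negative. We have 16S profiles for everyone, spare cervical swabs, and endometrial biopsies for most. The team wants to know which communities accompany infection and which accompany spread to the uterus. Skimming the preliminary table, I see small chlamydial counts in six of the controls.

A quick analysis would erase those counts as cross-talk and probably leave infected women in my control group. The diagnostic's better detection limit is no defense, since it describes only material that reaches the tube. Another swab, another site or a low burden could produce a miss.

First I need the expected infected fraction among negatives, p(1−Se)/[p(1−Se)+(1−p)Sp], where p is prevalence, Se is clinical sensitivity and Sp is specificity. Taking 0.60, 0.95 and 1 gives 7%, or about seven of my 96. Sensitivities from 0.98 to 0.90 give three to thirteen. Missed infection could explain all six.

Before fixing the groups, I will verify that our database can assign chlamydial variants, which vagina-specific databases may not, and search every library again. Comparable reads in blanks, or reads clustered beside high-burden samples, would point me back toward contamination.

The deciding step is replicate C. trachomatis qPCR on fresh extractions of the discordant women's spare swabs and biopsies. I will include blanks and women negative by both methods. I expect most discordant women to confirm, but the evidence for that expectation is thin. If the double negatives amplify about as often, my confirmation means little.

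Confirmed women become infected in the main analysis, and I will rerun it with the original labels. Endometrial status gets its own column. Anyone unresolved there stays in the infected-versus-uninfected comparison but leaves the analysis of spread.

I will not move anyone the other way for lacking reads, because sequencing misses a large share of real infections. Finally, I will plot read abundance against qPCR burden among infected women, looking for a moderate positive rank correlation. My report must say that DNA proves neither viability nor the reason the clinic's test was negative.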